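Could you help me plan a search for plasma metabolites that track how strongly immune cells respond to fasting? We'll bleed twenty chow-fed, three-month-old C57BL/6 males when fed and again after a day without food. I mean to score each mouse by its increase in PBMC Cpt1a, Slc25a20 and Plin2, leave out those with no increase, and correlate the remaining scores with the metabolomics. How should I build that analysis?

Fix the score first, because it could exclude well-fasted animals. In such mice, these human fasting markers show no clear rise, and Plin2 falls. Confirm the response by a group-wide decrease in Srebf1, Insig1 and Scd1. Findings differ between labs, so run both panels on your pairs, drawn at the same hour, with stable reference genes and fasting verified by weight loss and raised ketones. Your original markers are usable if they rise. If only the second panel responds, correlate metabolites with its paired changes and retain the weak responders.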